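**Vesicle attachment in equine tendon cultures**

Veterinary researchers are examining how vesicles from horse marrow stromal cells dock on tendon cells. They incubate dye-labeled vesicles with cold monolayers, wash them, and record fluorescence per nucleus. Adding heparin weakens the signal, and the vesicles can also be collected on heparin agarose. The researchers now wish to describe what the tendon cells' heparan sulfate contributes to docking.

Remove the heparan sulfate (HS) enzymatically, using an assay that reads linearly from one tenth to five times control. Establish that range with a digested pilot well, because settings chosen on untreated cells can clip an increase.

Heparin's heavier sulfation makes it an unreliable guide to native HS. Fibroblast vesicles, for instance, bind heparin and are inhibited by it, yet can attach to fibroblasts two to three times as well after either partner loses HS. Support for this barrier effect is limited and varies among laboratories, so the equine pairing needs its own test.

Start with heparinase I at 1.2 milliunits/mL and heparinase III at 0.6 for one hour at 37°C, alongside mock and chondroitinase ABC wells. Confirm removal with antibody staining and a known HS-dependent ligand, then repeat the cold incubation.

For each independent experiment, take ln(treated/mock). Test these values against zero with a t-test, and exponentiate their mean. A ratio reliably below one supports a docking role, and one above it supports obstruction.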